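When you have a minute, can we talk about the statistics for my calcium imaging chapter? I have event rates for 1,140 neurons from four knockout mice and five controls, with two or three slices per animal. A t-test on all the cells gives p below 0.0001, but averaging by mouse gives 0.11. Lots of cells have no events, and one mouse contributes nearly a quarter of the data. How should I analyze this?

I'd use a negative binomial mixed model on the event counts, and expect an answer nearer 0.11 than 0.0001. Genotype belongs to the mouse, so you have nine independent units, and the t-test on cells greatly overstates your evidence.

In R's glmmTMB, fit events ~ genotype + offset(log(duration)) + (1|mouse/slice) with family = nbinom2. This accounts for clustering and stops the heavily sampled mouse from dominating. Default p-values are optimistic with nine animals, so test genotype with a parametric bootstrap.

Keep the silent cells. The negative binomial often accommodates many zeros, and DHARMa's simulated residuals will show whether you need zero inflation. If silence is biologically interesting, analyze the fraction of active cells with a binomial mixed model, labeled as secondary. Also refit leaving out each mouse in turn to see whether the effect size holds.

For the chapter, plot the nine mouse means over faint individual cells, and report the rate ratio with its 95% confidence interval. Include the mouse-level test too, which is valid and is your fallback if the model won't converge. If the interval spans both no change and a meaningful effect, call the result inconclusive. More mice will help far more than more cells, so use your between-mouse variance to size any follow-up cohort.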